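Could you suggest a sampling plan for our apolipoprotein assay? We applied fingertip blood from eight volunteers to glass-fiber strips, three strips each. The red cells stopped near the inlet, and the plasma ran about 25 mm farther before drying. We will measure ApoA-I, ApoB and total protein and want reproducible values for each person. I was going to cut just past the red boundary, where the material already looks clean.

Move your cut. The first 5 mm past the red cells can yield nearly double the protein per area of the remaining plasma, however clean it looks. Discard it and extract one full-width piece from 5 to 20 mm. Keep that position fixed, because recovery still declines gently.

If proteins shift together among a volunteer's replicates, multiply each response by (mean total protein across those strips / that strip's total protein). Retain the raw values. These distances rest on limited evidence, so confirm them first with consecutive 5 mm sections of spare strips.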